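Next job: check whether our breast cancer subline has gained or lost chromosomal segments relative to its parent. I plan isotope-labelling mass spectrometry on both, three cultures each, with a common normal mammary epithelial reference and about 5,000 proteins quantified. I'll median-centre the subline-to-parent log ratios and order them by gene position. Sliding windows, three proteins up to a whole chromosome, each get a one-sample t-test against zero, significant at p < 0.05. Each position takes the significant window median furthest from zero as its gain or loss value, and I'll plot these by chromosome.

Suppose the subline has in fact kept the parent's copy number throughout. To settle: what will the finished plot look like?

If I imagine this ending in a false map despite good labelling, agreeing cultures and a well-behaved reference, I have to look at what happens after quantification. None of those checks tests the window search. Median-centring puts the overall middle at zero, but individual proteins still scatter around it.

With independent, roughly normal noise, about 5% of windows will pass p < 0.05. Five thousand proteins give nearly 5,000 three-protein windows, so I expect roughly 250 false hits at that size alone. Overlap makes the hits cluster without reducing their expected number. Every larger window size adds more chances, and a single long significant window assigns a value to every position within it. For the plot to stay clean, essentially all these tests would have to fail, which is extremely unlikely.

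The selection rule then makes things worse. Each position belongs to many windows, and I keep the significant median furthest from zero. That favours short runs of proteins that happen to deviate together. Three cultures reduce the noise and hence the height of the peaks, but the false-positive rate remains about 5% because the test scales with the scatter.

I also have to allow for real expression differences, including co-regulated neighbouring genes. These would reproduce across cultures and add convincing peaks without any DNA change, although chance alone is enough to spoil the plot.

So I expect a patchwork of apparent gains and losses on essentially every chromosome, with narrow, taller peaks and dips over broader, shallow shifts, even though copy number is unchanged. I would rerun the entire search on many shuffled gene orders and set a genome-wide threshold from the most extreme statistic in each shuffle. That should remove most or all of the pattern. Any survivors would need confirmation by shallow genome sequencing or a SNP array, which would also answer the original question more directly.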